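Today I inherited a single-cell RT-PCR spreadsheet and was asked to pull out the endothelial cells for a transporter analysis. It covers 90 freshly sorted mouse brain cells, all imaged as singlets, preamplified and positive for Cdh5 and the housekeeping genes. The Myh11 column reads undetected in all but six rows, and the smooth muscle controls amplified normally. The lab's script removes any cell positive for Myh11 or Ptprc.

I see no reason to alter the script. I would need a Myh11 threshold set against smooth muscle if weak signal ran through almost all the candidates, which can occur in fresh aortic preparations and makes strict exclusion throw away the endothelium itself. These cells come from brain, and only six register Myh11 with an assay that plainly works. Dropping them costs little. I will exclude on presence for both markers, note how many cells each removes, and pass the rest on for the transporter work.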